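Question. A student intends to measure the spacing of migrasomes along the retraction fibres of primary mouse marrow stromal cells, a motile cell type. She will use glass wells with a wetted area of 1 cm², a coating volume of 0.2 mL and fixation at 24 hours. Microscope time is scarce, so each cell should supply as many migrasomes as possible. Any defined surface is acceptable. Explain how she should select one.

Model answer. The structure she wants is associated with a particular behaviour, so it is tempting to let that behaviour stand in for yield. Such a substitute is dependable only if the two rise together. Where the structure can also arise without the behaviour, ranking conditions by the substitute may discard the most productive one.

The substitute here would be migration, which points to fibronectin. However, fibres can also be pulled out by the retreating margin of a cell that stays put. Selecting for movement could therefore cost her migrasomes in every field she images.

In primary human marrow stromal cells, this stationary route does produce migrasomes, and poly-L-lysine yields more per cell at 24 hours than fibronectin, laminins or collagen IV. Stronger anchorage is the probable explanation, although whether more form or more are retained is unknown. The ranking may not carry over to mouse cells.

She should therefore test poly-L-lysine against fibronectin at 5 µg/cm². For her wells, each solution should be 5 × 1 ÷ 0.2, or 25 µg/mL. She should inspect the full outline of more than 50 cells per replicate and choose the surface whose median count is higher across three independent experiments.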